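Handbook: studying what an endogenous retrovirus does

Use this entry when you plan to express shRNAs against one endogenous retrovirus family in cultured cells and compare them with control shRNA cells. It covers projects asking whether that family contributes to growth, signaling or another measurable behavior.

1. Choose about five other expressed families, including distant ones, even if your sequence search is clean. At least one HML-2 pool lowers unpredicted families in THP1 cells, which warrants checking other systems.
2. Measure them by RT-qPCR in three biological replicates of knockdown and control, resting and stimulated, because the target assay cannot reveal their loss.
3. Use primers that cannot amplify your target, plus controls without reverse transcriptase, to avoid misleading signals.
4. If others fall, the responsible family is unresolved. Report the phenotype as following a knockdown of several families.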